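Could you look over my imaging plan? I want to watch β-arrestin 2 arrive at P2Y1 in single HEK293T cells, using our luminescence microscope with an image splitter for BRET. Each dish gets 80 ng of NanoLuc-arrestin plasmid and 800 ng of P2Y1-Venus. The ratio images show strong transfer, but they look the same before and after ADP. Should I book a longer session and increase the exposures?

Spend the session on receptor dose. P2Y1 is constitutively active, so an excess can capture arrestin before ADP arrives, which longer exposures cannot fix. Keep arrestin at 80 ng and dilute receptor plasmid from 800 to about 1 ng in threefold steps, balancing with empty vector. Image each level after 15 minutes with vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2500. A high ratio that falls with MRS2500 but ignores ADP indicates too much receptor. Use the dose giving the largest reproducible ADP rise, probably a low one.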